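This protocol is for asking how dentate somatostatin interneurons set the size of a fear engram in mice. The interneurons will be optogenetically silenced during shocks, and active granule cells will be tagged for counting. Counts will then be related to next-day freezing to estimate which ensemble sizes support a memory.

1. Postpone labeling low freezers as nonlearners, because shock-paired silencing leaves an association that repeat silencing exposes.
2. Close the tagging window first, so testing cannot inflate counts.
3. Run OFF-ON-OFF tests (5, 3 and 2 minutes) in counterbalanced training and novel contexts, since results across labs are mixed and each cohort needs checking.
4. Include fluorophore-only mice and opsin mice conditioned without light, to exclude nonspecific freezing.
5. If only light-trained opsin mice show a reversible rise, analyze their counts under "fear association stored, contextual content unknown," because "no memory" would distort the estimate.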